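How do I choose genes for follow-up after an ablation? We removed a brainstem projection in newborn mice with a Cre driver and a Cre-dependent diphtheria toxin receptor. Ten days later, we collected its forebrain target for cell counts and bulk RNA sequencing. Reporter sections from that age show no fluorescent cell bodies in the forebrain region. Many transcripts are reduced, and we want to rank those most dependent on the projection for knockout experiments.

Before ranking genes, establish whether the toxin killed cells inside the sequenced region. If it did, their markers could top your list without being regulated by the projection. Your sections leave this open: recombination persists, but visible reporter may not, and weakly expressing cells can still die.

Start with reporter pups of the age at treatment, and flag all labeled cell types in that region, even barely visible ones. Follow with death and microglial stains on each of the ten days. A short burst of killing nearly a week after dosing could be over before RNA collection. Evidence for that schedule is limited to one line, so sample the whole interval.

For each cell type, calculate 100 × ablated count / control count in matched strips, with toxin-injected Cre-negative littermates as controls. If half a population is missing, its specific transcripts could fall by roughly half through cell loss alone.

Prioritize genes that change within surviving cells, also change when the projection is removed without the driver, and stay steady when only the flagged population is ablated.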